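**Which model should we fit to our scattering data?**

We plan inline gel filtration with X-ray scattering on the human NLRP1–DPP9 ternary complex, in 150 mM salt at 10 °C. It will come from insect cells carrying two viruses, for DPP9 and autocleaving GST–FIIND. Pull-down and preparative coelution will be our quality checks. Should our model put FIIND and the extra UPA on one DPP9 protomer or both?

**Best answer**

Your analysis assumes a finished assembly, while your checks establish only an encounter. Whenever binding proceeds in stages, a forgiving assay can miss failure at the later stage. Virologists meet this when an inhibitor leaves cytomegalovirus binding intact on ice but reduces retention at 37 °C, possibly because cold binding reflects mere tethering.

Your forgiving assay is coelution, which FIIND can manage alone. The later stage needs a free UPA. Either model could therefore assign subunits to a curve that comes largely from DPP9.

Cleaving FIIND doesn't separate its subdomains, so it can release too little UPA to build the complex. The weak binary pair then separates as the column dilutes it. Reports conflict, so test your material before beamtime.

Add a virus encoding SUMO–UPA, fused directly at residue 1213, and keep your current recipe as the control. Run both through SEC–MALS at 0.5–1 mg/ml. A mass of 190–200 kDa means DPP9 alone. With added UPA, expect a leading species of 250–265 kDa, rather than the 306 kDa of double loading. If you see it, start with the singly loaded model and fit only the leading frames.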